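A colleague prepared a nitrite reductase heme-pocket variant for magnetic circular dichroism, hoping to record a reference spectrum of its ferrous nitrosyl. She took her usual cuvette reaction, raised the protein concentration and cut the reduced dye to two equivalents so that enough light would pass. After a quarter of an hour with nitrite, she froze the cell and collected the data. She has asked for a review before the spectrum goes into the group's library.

This spectrum probably represents a mixture. If the variant leaks NO, two equivalents of dye cannot keep replacing it. Remake the sample anaerobically, reduce for 30 minutes, then add about 30 equivalents of the NO donor DEANO and leave it capped for another hour. Excess NO drives rebinding and can double or triple occupancy, to nearly full. The wait matters because reduction in variants seems to depend on slow departure of the proximal ligand. Timing differs between proteins, so confirm that the heme absorbance has leveled off before freezing.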